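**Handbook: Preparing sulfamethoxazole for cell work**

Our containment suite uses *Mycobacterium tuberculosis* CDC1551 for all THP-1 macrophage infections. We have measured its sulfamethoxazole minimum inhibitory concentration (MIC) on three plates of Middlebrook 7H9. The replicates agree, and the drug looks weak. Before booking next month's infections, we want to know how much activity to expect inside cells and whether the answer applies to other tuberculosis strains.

CDC1551 has a truncated MetH, the methionine synthase that requires vitamin B12. It recycles methylfolate through the backup enzyme MetE, which B12 represses. Host cells appear to supply B12, leaving neither enzyme working, trapping folate and sharply increasing sulfonamide susceptibility. Because 7H9 lacks B12, your plates could understate potency tenfold or more.

1. Confirm the metH truncation. Add MetH-intact H37Rv and, if available, a matched complemented control to tie any effect to MetH.
2. Prepare 4.7 g/L 7H9 with 5 g/L albumin, 2 g/L dextrose, 0.85 g/L NaCl, 0.2% glycerol and 0.05% tyloxapol. This is a conventional base, so verify that the effect appears in it.
3. **Test each strain unsupplemented, with B12, and with B12 plus 1 mM L-methionine.** This comparison matters most, because it exposes what plain broth hides. Begin with 1 µM cyanocobalamin, protected from light, and titrate until the MIC stops changing.
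4. Give every strain and condition drug-free wells. B12 alone can starve CDC1551 of methionine, and an MIC means nothing if its control fails to grow.
5. Span about 0.03–64 µg/mL sulfamethoxazole in twofold steps to capture a large shift. Add about 10,000 cells per well, washed to limit carryover, and read viability with MTT after seven days at 37°C.
6. Divide the MIC without B12 by the MIC with B12. Expect a large ratio only for CDC1551. Sensitization that survives added methionine argues against simple starvation.
7. Count colonies from treated and untreated macrophages at 0 and 72 hours for both genotypes, keeping 10% fetal bovine serum as a B12 source. Do not drop the drug on its original MIC, or generalize without activity against H37Rv.

The evidence rests on few strains and one cell line, and folate trapping is inferred in tuberculosis. These measurements cannot establish clinical efficacy.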